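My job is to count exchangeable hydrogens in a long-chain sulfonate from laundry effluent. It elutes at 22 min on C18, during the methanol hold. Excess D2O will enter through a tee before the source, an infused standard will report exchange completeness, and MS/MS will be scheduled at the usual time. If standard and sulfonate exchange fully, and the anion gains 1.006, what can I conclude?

Partial exchange could cause undercounting, but the standard covers that.

A late surfactant with a borrowed retention time does give me pause. When the separation itself runs in D2O/MeOD, such compounds can elute up to about 10 min earlier, for unknown reasons, and windows must open before the gradient ends. But that requires deuterated solvent in the column. Mine joins downstream, after the separation is finished, so the peak at 22 min is still my compound.

I'll keep the usual window. The anion gains (n−1) × 1.00628, so this result would mean two exchangeable hydrogens: the acidic one lost on ionisation and one more, consistent with a hydroxyl group.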